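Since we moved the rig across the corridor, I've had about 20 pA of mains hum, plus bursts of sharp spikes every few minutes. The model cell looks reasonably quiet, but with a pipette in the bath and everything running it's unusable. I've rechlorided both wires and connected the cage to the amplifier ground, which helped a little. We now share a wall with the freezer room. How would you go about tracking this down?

You probably have two problems: hum entering through the perfusion or something else near the bath, and spikes from freezer compressors switching. The quiet model cell largely clears the amplifier, though leave it recording for fifteen minutes to see whether it catches the bursts.

Start with a pipette in the bath and a live power spectrum. Lift out both perfusion lines, since saline makes a good aerial. If the hum drops, add drip chambers, shorten the tubing and bring the reservoirs inside the cage. Next unplug the heater, lamp, camera, pump and manipulators at the wall, because power supplies can radiate with the device off. Reconnect them singly, and move or shield any offender.

If hum remains, check for ground leads lost in the move. The microscope, table and cage should each have one lead to a common point on signal ground, with the bath electrode going only to the headstage. Clean off any salt around the chamber, which can create a second ground path.

For the spikes, have someone next door note compressor starts and stops while you record. If they match, run the whole rig from one strip on a different circuit. Improvement points to the mains supply, so ask for a dedicated circuit. Otherwise, close the cage front and move away from that wall. Never disconnect a protective earth.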